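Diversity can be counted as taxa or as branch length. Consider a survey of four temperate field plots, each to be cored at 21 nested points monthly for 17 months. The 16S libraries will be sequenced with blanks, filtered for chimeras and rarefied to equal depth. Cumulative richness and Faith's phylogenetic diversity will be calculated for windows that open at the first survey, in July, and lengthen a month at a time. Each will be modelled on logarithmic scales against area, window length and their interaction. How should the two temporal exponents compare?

Each newly detected taxon adds one unit of richness, but adds to Faith's diversity only the branch length not already represented. Early samples capture most deep lineages, so later arrivals mostly add short twigs. Phylogenetic diversity therefore grows less than proportionally with richness.

Opening every window in July does tie window length to season, and an autumn or spring influx could bend both curves. However, both metrics come from the same samples. Reversing their order would require newcomers to add more branch length per taxon than the existing average, which includes the deep backbone of the tree. Seasonal shifts in soil mainly involve major lineages already present, so this is unlikely. Varying the starting month would show how much the absolute values depend on season.

Longer windows also pool more reads, inflating both exponents relative to true turnover. The additional rare taxa are still mostly relatives of those already seen, so the ordering holds.

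Both temporal exponents should be positive, with the phylogenetic exponent smaller, as a rough estimate around 0.7 to 0.9 times the richness exponent. Because the models include an interaction, they should be compared at the same area. This gap is expected from shared ancestry and does not by itself demonstrate ecological filtering.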